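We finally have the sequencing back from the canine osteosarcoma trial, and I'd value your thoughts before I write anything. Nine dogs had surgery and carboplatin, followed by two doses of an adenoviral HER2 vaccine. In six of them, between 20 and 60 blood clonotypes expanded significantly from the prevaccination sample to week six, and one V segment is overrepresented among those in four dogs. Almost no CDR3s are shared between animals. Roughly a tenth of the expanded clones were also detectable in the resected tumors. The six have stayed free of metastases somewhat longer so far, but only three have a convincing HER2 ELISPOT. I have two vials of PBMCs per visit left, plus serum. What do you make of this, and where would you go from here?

This looks like a vaccine response, but much of it may be against adenovirus, even in the ELISPOT-positive dogs, and rebound after carboplatin could contribute. Private CDR3s are expected with differing DLA types, and the V bias could reflect a shared allele presenting either vector or HER2. Tumor overlap may simply be blood contamination or bystanders, so check for enrichment over baseline blood. Report metastasis outcomes descriptively, since nine dogs cannot establish benefit.

I'd split one baseline and one week six vial between HER2 peptides, empty vector and medium, culture for 10 to 12 days with IL-2, and sequence to see where your clonotypes enrich. Pilot this on spare dog cells and keep the second vials for paired single-cell sequencing.

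Meanwhile, DLA-type the dogs and test serum for HER2 and adenovirus antibodies. For now, call the expansions "vaccination-associated," and state that without empty vector controls, bulk sequencing cannot distinguish HER2 from vector responses. Report the ELISPOT separately.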